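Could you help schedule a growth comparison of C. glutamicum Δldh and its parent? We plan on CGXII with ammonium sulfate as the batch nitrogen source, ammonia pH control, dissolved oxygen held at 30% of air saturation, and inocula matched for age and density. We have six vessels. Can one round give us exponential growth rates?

Unequal starter cultures would be most people's concern, but yours are matched. What catches my eye is a trimmed recipe, since an unnoticed shortage can pass for a biological failing. Erwinia bacteria, for instance, repel fly larvae on nutrient agar but not on plain agar, probably for want of food.

For that to mislead you, the mutant would need something that it isn't getting. Under oxygen limitation, Δldh can grow half as well as its parent unless urea is supplied, possibly because making less acid brings it less ammonia. There you would test urea before blaming redox balance, and shortlist by product per biomass.

Your cultures, however, will be fully aerobic. Both strains regenerate NAD+ by respiration and make little fermentation acid, and ammonium supports ordinary aerobic growth. Keep your medium, assign three vessels to each strain at random, sample hourly, and compare the slopes of log biomass against time.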